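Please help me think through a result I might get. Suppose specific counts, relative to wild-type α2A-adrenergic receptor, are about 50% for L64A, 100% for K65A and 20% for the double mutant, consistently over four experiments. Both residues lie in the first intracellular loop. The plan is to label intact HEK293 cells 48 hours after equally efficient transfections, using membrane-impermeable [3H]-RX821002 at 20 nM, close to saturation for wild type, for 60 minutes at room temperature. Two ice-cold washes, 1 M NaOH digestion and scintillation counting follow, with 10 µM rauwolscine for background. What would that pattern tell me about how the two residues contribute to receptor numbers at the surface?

A radioligand that stays outside intact cells labels only receptors at the plasma membrane, and subtracting the rauwolscine background leaves specific binding. Those counts reflect receptor number multiplied by fractional occupancy. Near saturation, occupancy changes little with modest shifts in affinity, so counts track surface number.

Could the mutants simply bind the ligand less well? Taking a wild-type Kd of roughly 1 nM, occupancy at 20 nM is about 95%, and a threefold loss of affinity would still leave about 87%. To explain your counts through occupancy alone, the Kd would have to rise roughly 20-fold for L64A and 80-fold for the double mutant. These residues are on the cytoplasmic face, well away from the binding pocket, and antagonist binding is largely insensitive to G protein coupling. Shifts that large are unlikely, so it is reasonable to read the counts as surface receptor numbers.

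The pattern would then say that L64 is needed for normal surface expression, since replacing it halves the number of receptors there. K65 is dispensable while L64 is present, but it contributes once L64 is gone. If the two substitutions acted independently, you would expect the double mutant to give 50% × 100%, or 50% of wild type. At 20%, it shows that K65A removes a further 60% of what L64A leaves, despite having no effect alone.

You could therefore conclude that the two mutations act synergistically, with L64 making the main contribution and K65 a supporting one that is masked in the otherwise normal receptor. That fits the adjacent residues working together as a determinant of surface expression. Whether they act through folding, export from the endoplasmic reticulum or stability at the membrane is the next question, since this assay measures the resulting steady-state level.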